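In simulations of a short alternating CG A-RNA duplex with the OL3 force field and K⁺, SPC/E water with its matched ions gives about 1–2° more base-pair inclination than TIP3P with its own. Much of that gap comes from the ion parameters, which change along with the water model. If you compare only matched setups and credit hydration, you will assign an ion effect to water.

At equal ion numbers, the SPC/E setup holds about a third more K⁺ in direct contact with the RNA, mainly in the major groove and at phosphates. Extra binding is a possible explanation for the more compact helix, although contact-ion counts can change twofold in neutralized RNA with little change in inclination. Water also contributes, since TIP3P gives lower inclination even without ions. The exact shares are not established.

With OL3, expect the SPC/E setup to give generally higher inclination in an alternating AU duplex too. There, and for other sequences, water pairs, cations, RNA folds or force fields, do not assume that ions dominate. Separate the causes whenever you want to explain a gap larger than your replicate spread.

Matched setups are enough when you only ask which fits experiment better, or when there is no gap to explain. TIP3P, TIP4P-D and OPC, for example, give similar inclination in the neutralized CG duplex in a small box. Crediting water is right when otherwise identical runs share ion parameters or contain no ions.

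To separate the causes, simulate all four combinations of two water models and two ion sets, keeping box size and ion numbers the same. One workable protocol is to run each for 1 μs and average inclination without the two terminal base pairs at each end. Counting cations within about 3.5 and 6.3 Å of the RNA shows whether binding follows the ion set.

Let I(w,p) be the inclination in water w with ion set p, and call the matched setups A and B. The average ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Subtract it from I(A,A) − I(B,B) to get the average water effect. Credit the ions if inclination follows the ion set, water if it stays with the water model, and both if the result is intermediate or the swaps disagree beyond noise.

Before attributing a structural difference to water, swap the ion parameters in both directions.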